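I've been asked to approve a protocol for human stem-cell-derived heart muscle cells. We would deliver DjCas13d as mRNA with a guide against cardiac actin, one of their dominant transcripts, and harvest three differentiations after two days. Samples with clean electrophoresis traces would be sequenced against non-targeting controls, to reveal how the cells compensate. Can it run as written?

I keep returning to the trace, our only evidence that the treatment does nothing else. It reports one downstream outcome, and an activity can be substantial without ever producing that outcome. I remember that mouse hunger neurons can respond to an engineered Gs-coupled receptor, and drive feeding for days, with no detectable rise in the usual marker, c-fos. The reason is unknown, but the marker alone would say that nothing had happened.

For us, the silent marker would be ribosomal RNA. Abundant targets can set DjCas13d cutting bystanders, moving hundreds of genes up and down while the trace stays clean. We might publish that as compensation. I can only suspect it with these cells and this delivery, especially as labs have had mixed results.

I'll send the protocol back with hfCas13d as the first choice, because abundance matters more than a few points of knockdown, and it usually perturbs far fewer genes. We'll pilot both enzymes with an untargeted fluorescent reporter, dividing targeting by non-targeting signal at 24 to 48 hours. A ratio repeatedly below one would suggest bystander cutting. A normal ratio won't prove specificity, so key hits get confirmed by siRNA.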